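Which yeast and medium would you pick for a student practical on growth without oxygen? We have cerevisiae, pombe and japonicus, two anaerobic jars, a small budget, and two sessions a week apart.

I'd use japonicus on YES agar, with the other two alongside for comparison. It grows well without oxygen or added sterol, so it is the cheapest reliable choice. YES is 5 g/L yeast extract, 30 g/L glucose and 20 g/L agar, plus 225 mg/L of any supplements your strains need. Avoid Edinburgh minimal medium unless you've checked it in your own jars, as anaerobic growth on it varies between labs.

1. In session one, have students spot 5 µL of four tenfold dilutions of each yeast, starting at OD 0.5, onto duplicate plates.
2. Keep one plate in air and put its twin in a jar with a fresh gas sachet and an indicator strip.
3. Incubate at 30 °C for three days, then refrigerate everything with the jars still sealed, so that stalled cells cannot catch up in air.
4. In session two, compare colony sizes at the highest dilutions, since dense spots can grow on stored lipids.

Expect all three to grow in air. In the jar, japonicus should do well, pombe poorly, and cerevisiae somewhere between.

If the budget allows, fill the second jar with plates containing 10 mg/L ergosterol and 0.4 g/L Tween 80. These should improve cerevisiae growth, showing that even a fermenting yeast needs oxygen to build membranes. Cerevisiae on supplemented YPD is also the better choice if brewing is your theme.

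Do a trial run beforehand, and photograph the plates as a backup.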